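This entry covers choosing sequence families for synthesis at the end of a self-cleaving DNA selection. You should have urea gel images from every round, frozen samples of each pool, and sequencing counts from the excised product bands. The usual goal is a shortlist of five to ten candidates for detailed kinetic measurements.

Confirm cutting before ranking by abundance, because salt lets intact guanine-rich strands fold in urea and enrich alongside product.

1. React the pool again and add twofold EDTA over divalent metal to chelate it.
2. Ethanol-precipitate and wash with 70% ethanol, because sodium also supports folding.
3. Dissolve in 7 M urea with EDTA, heat at 90 °C for five minutes, and load immediately, because folds can return within minutes.
4. Require both fragments before shortlisting, since folding releases none. If folded strands dominate, reselect from an early pool this way.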